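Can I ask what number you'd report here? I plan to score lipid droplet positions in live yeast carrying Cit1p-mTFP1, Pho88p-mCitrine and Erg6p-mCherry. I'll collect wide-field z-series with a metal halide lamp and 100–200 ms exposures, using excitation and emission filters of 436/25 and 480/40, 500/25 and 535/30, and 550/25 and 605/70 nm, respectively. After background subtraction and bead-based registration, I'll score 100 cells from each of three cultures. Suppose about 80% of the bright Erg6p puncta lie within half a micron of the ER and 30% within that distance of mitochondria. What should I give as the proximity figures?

Each channel selects twice, by excitation and by emission, so a protein has to get through both filters to appear in the wrong image. Could that create false droplets? mTFP1 is essentially unexcited at 550 nm, and mCitrine is only weakly excited there, with just its emission tail collected. Any faint ER haze wouldn't resemble bright Erg6p puncta. The 480/40 filter also excludes nearly all mCitrine and mCherry emission, so the mitochondrial image should be clean.

The likeliest crossover is mTFP1 into the mCitrine channel, adding a weaker copy of the mitochondria to the ER image. But that could only misclassify droplets near mitochondria with no real ER within half a micron. Those should be rare, since yeast droplets generally stay attached to the ER and mitochondria often run alongside it.

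So I'd report about 80% of droplets within 0.5 µm of the ER and 30% within 0.5 µm of mitochondria, each as the mean and standard deviation of the three cultures. A droplet can count in both categories.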